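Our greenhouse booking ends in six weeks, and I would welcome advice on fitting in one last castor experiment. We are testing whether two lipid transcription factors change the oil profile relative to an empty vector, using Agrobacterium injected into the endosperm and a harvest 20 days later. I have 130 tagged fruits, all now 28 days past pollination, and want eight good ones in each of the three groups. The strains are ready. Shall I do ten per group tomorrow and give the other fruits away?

Keep all the fruits and wait twelve days. Injection at their present age is likely to make virtually every seed abort before your harvest. Around day 40, enough can withstand the needle, and oil production is at its height. You will finish 32 days from now, inside your booking. Waiting until day 50 would spare more seeds but leave your genes little new oil to affect.

Ten per group is also too few, because you should expect more than half to die even with good timing. Assign 40 to each. If survival is 0.4 and half the survivors express, 40 × 0.4 × 0.5 leaves your eight. That expression rate is only a planning guess.

Use the ten leftover fruits to check development, as the 40-day figure has not been widely tested and temperature can move it. You want distinct, oily endosperm with no sign of drying.

On the day, give each seed roughly 300 µL of suspension at optical density 0.2, with a second puncture as a pressure outlet. Treat all three groups together, tally losses through to harvest, and verify expression before comparing profiles. Be cautious about any group that loses many more fruits than the control.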